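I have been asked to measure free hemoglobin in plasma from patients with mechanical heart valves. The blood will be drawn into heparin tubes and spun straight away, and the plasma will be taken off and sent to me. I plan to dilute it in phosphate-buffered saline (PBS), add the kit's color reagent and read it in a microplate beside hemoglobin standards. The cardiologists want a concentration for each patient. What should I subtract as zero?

The usual choice is to call the buffer well zero, and its weakness is that buffer is not always harmless. Fresh human red cells have been reported to lyse in PBS alone during a microplate assay lasting 1.5 h at 37°C, apparently less so with bovine serum albumin (BSA) present. A protein that eased this background while lysing a few cells itself could match PBS and pass as inactive. For that kind of job, I would put both PBS and BSA baselines on the plate.

Does any of that happen here? The plasma leaves the cells before it meets my buffer, so no red cells ever sit in PBS. My blank contains only diluent and reagent, and it has no lysis for albumin to reduce. The hemoglobin I measure is already in the sample when it reaches me.

I will make the blank with the same volumes of PBS and color reagent, subtract it from standards and samples, read concentrations off the standard curve and multiply by the dilution factor. The ordinary reagent blank is my zero.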